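When you break something on purpose, how do you know that nothing else broke?

Immunologists irradiate mice and replace their marrow to learn where a gene acts. In animals lacking the enzyme iNOS, the procedure can also stop inflamed lymph nodes from collecting passing lymphocytes, perhaps by hindering vessel dilation. Cells that never arrived then look like cells that failed to multiply.

HIV researchers mutate the enzyme integrase so that it cannot hold viral RNA, and see malformed particles. But those mutations also cost it a host partner, INI1, leaving either loss a possible culprit. In both fields, unnoticed damage gets counted as evidence about the process under study.

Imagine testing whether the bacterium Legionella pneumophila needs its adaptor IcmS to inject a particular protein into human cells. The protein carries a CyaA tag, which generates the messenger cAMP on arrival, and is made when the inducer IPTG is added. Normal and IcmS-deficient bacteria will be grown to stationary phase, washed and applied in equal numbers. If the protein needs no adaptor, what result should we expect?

Equal signals would require the deletion to spare everything else involved in injection. As with the lymph node's trapping and integrase's second partner, something else does go missing. Analogy cannot identify it, but it is known: as growth ends, bacteria without IcmS destroy DotL, a central part of the injection machine. Expect a weaker signal from the mutant, and a false impression that the protein needs the adaptor.

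Using equally old cultures cannot cancel a loss that affects only one. The answer is to use younger ones, whose machinery already works. Add IPTG early in exponential growth, wait about 2.5 hours, and harvest in late exponential phase, checking by immunoblot that DotL has not yet declined. Run the adaptor-independent protein RalF alongside, and trust the comparison when both strains deliver it equally well.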